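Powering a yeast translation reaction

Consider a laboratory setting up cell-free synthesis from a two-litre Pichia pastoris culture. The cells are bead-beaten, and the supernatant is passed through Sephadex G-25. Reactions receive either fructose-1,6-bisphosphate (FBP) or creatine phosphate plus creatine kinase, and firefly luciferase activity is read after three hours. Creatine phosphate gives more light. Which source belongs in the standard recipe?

The answer requires a second lysate, made without the column. FBP regenerates ATP through the lysate's own glycolytic pathway, and gel filtration probably strips out small molecules on which that pathway depends. The creatine system is self-contained, so a comparison in filtered material favours it. With unfiltered Pichia lysate, FBP can instead deliver roughly double the creatine phosphate yield.

Clarify fresh homogenate at 1,500 g for five minutes and then 8,000 g for ten, and filter only a portion. Assay all four pairings of lysate and energy source, beginning with 35% lysate and 20 mM substrate. Keep luciferase as the reporter throughout, and include blanks lacking template.

Supplementing the filtered material is an unreliable shortcut. The lost components are unidentified, NAD and phosphate do not seem to compensate for them, and extra NAD can depress synthesis in crude lysate.

Because the reversal is not widely established, verify it across batches after optimising each source separately. Choose crude lysate with FBP if it does at least as well. Where an application demands desalting, creatine phosphate remains the default.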